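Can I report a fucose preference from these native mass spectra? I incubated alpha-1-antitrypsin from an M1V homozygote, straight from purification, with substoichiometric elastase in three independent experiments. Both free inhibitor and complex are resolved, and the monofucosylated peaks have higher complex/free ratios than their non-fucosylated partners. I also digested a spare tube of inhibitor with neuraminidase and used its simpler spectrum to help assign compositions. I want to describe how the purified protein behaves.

Yes, go ahead with the usual comparison. Neuraminidase causes trouble when binding is measured on digested protein and taken to represent intact protein, or the reverse. In M1V, removing sialic acid erases the fucose advantage even though the fucose stays attached, probably because core fucose works by positioning the glycan's outer arms. Your elastase met untreated inhibitor, and the digest only helped you label peaks. You need no correction or extra binding experiment.

1. Check your assignments. Make sure the spare tube was completely digested, because one sialic acid (291 Da) is easily mistaken for two fucoses (292 Da).
2. In the binding spectra, pair peaks that differ by a single fucose (146 Da) and otherwise match, including in sialic acid count. Look for overlapping adducts. Your donor has only M1V, so there is no second variant to separate.
3. For each glycoform, calculate R = complex intensity/free inhibitor intensity.
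4. For each pair, calculate F = R(monofucosylated)/R(non-fucosylated) within each experiment, then report the mean and its uncertainty across all three. If the interval lies above one and the difference exceeds your assay tolerance, report the preference.
5. If you want to name the linkage, treat another spare aliquot with neuraminidase and galactosidase. Antennary fucose protects one galactose, leaving that isomer 162 Da heavier than the core isomer. If GlcNAc adducts interfere, adding N-acetylglucosaminidase widens the gap to about 365 Da.
6. If you want to name the site, use glycoproteomics. Expect fucose at Asn271 (precursor numbering) to be mostly core-linked, with antennary fucose mainly at Asn107.

State the result as a preference in complex formation for sialylated M1V under your conditions. These intensity ratios are not equilibrium binding constants, and the finding should not be extended to other variants such as M3.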